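**Study guide: how far off is off?**

Add more and more repressor to a T7 promoter in E. coli, and expression levels out above background. This floor rises with the supply of polymerase, possibly because some gets in before the repressor rebinds after DNA replication.

A light-activated RNA editor also has a floor. Light controls only the recruitment of its editing enzyme, which is plentiful and active enough to edit in darkness. Both controls leave a remainder that abundance magnifies.

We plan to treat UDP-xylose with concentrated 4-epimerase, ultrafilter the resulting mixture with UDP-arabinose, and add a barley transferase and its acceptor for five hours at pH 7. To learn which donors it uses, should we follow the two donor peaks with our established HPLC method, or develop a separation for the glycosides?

Again a plentiful activity is presumed gone, when even a small fraction could do appreciable work.

| Case | Control | Remainder |
|---|---|---|
| Promoter | Repressor | Transcription |
| Editor | Darkness | Editing |
| Sugars | Filter | Epimerisation |

Continued epimerisation would pull the rejected donor down with the accepted one, overstating the transferase's range.

Choose the glycosides. Ultrafiltration can apparently leave enough epimerase to make donor loss misleading, though how often is unknown. Identify products over a time course with early samples, since two falling donors and one rising product suggest interconversion. Also add fresh UDP-xylose to filtrate and watch for epimerisation over five hours. Unlike the editor's enzyme, this one is no longer needed, so if it persists, remove it another way and retest before naming the substrates.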